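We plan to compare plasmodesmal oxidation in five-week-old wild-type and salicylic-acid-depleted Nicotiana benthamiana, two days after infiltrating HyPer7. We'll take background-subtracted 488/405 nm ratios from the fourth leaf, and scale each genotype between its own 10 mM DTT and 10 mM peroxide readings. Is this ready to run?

Uneven expression is the usual worry, but your ratio largely cancels it. I'd look instead at letting each group supply its own zero. If the difference under study also changes the reference, scaling can hide or invent an effect. Drug-resistant topoisomerases can look sensitive this way, when each enzyme's DNA breakage is judged against its own collapsed maximum.

Your zero is the DTT reading, and raising it would make the depleted plants look less oxidised than they are.

In such plants DTT can oxidise HyPer7, probably by provoking peroxide production. So compare DTT with mock infiltration at three minutes in both genotypes, and reject it wherever the ratio fails to fall. There, co-express plasmodesmata-targeted ascorbate peroxidase without DTT, and verify that it lowers the ratio against an enzyme-free control. Failing that, and if the peroxide maxima are similar, use wild-type endpoints throughout and label the scale wild-type-referenced.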